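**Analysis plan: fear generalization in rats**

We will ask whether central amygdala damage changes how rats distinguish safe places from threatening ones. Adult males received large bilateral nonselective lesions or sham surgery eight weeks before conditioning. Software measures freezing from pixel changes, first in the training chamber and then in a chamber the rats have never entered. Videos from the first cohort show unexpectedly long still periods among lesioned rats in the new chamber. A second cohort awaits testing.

A quick reading would call this generalized fear, although the software would also count motionless seizures and postictal suppression as freezing. The central amygdala is mostly GABAergic, and chronic loss of these cells can make male mice epileptic, with new surroundings apparently provoking attacks. Whether rats share this risk is uncertain, so we will check directly.

We will review existing footage blind to group for facial movements, nodding, clonus and falls, and look for unexplained deaths. Most importantly, lesioned and sham rats in the second cohort will undergo synchronized video and EEG over several home-cage days, every transfer and both chamber tests. We will use frontal and parietal screws, a cerebellar reference and 1 kHz sampling.

Each freezing bout will be checked against baseline and sham traces for spikes or large discharges followed by flattening. We will report seizure incidence and calculate freezing with and without the intervals from onset to EEG recovery. Residual differences could reflect chronic epilepsy, and negative traces cannot exclude rare or deep events. Meanwhile, we will report lesion-associated immobility, with seizures as one possible explanation.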